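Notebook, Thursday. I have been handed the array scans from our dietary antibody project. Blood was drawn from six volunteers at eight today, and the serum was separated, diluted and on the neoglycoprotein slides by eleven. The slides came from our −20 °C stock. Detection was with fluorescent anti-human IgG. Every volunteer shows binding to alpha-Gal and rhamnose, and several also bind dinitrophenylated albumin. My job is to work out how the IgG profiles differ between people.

Each intensity comes from serum IgG retained on a spot, so it reflects both the amount of antibody and how well it binds. Could handling have contributed? The dinitrophenyl spot catches my eye, because purified IgG can start binding it after being frozen without a stabilizer. Acid elution can cause false binding too.

But this serum was drawn and assayed in one morning, with no purification. Only the slides were in the freezer. The antibodies met neither stress, and natural antibodies to dinitrophenyl are common in people. I have no reason to add trehalose, request new samples or exclude that spot.

I will do the ordinary analysis. First I will flag flawed spots, subtract local background and average replicates. Then I will check the secondary-only well and the carrier spots, and log-transform the intensities. I will compare volunteers at the same dilution, leaving saturated readings out of quantitative comparisons. The dinitrophenyl signal stays in the table with the rest, and I will describe the differences as preliminary because there are only six people.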